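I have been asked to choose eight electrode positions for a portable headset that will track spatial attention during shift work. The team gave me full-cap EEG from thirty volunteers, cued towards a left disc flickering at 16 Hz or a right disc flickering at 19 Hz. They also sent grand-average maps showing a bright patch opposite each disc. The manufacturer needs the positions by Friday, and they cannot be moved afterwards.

I am tempted by the bright patches, but the headset must sense a change with attention. That change could be ipsilateral to each disc, at sites those patches do not cover. Pooled maps cannot tell me. Ipsilateral effects are not well established, so I need to search the full cap.

I'll trim the first 0.5 seconds, Fourier transform detrended whole-second segments, and calculate |mean(F)|² over trial coefficients. Each volunteer then gets an attended-minus-unattended map per disc.

Next I'll cluster same-sign neighbouring paired t-values passing p < .05, with midline connections intact, and sum each cluster. I'll randomly reverse the signs of whole individual maps 2,000 times, keeping the maximum absolute sum. With two discs, my corrected cutoff is the 97.5th percentile.

I'll place the sensors within surviving clusters, treating their edges as approximate and noting which frequency each sensor should read. To estimate the effect fairly, I'll repeat the selection without each volunteer and calculate that person's (attended − unattended)/(attended + unattended) from amplitudes. If nothing survives, I'll report that these data cannot yet justify a layout.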